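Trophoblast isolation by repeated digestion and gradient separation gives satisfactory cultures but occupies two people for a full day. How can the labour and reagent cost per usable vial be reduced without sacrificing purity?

The biggest saving usually comes from getting more vials out of each isolation day, since labour rises little with tissue mass. If tissue allows, digest twice as much in parallel flasks and run half as many preparations, taking care not to overload the gradients.

Next, keep each digest separate for two or three runs and measure viable yield and purity, counting only cytokeratin 7-positive, vimentin-negative cells as pure. The first is often mostly blood and syncytial debris, but don't assume the late ones are dispensable. With mild trypsin on early-gestation rhesus villi, rounds four to eight can supply most of the usable cells, while the first three give few, many carrying both markers. Other tissue and schedules may differ. Discard consistently poor early fractions unprocessed, and drop the last digest only if it contributes under about 10% of usable cells.

For reagents, titrate DNase and trypsin one at a time by activity, then reserve those lots. Replace a many-layered Percoll gradient with two or three steps bracketing the trophoblast density, roughly 1.048 to 1.062 g/mL. Keep the gradient itself, and reserve magnetic depletion for batches that miss your purity threshold.

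With enzymes aliquoted and tubes labelled beforehand, the second person should only be needed for dissection and freezing. Holding washed tissue overnight at 4°C can also ease staffing, but may cost yield.

Test each change against your current method on the same placenta. Compare cost and staff hours per million cells that attach after thawing, and keep the change only if purity and fusion hold up.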